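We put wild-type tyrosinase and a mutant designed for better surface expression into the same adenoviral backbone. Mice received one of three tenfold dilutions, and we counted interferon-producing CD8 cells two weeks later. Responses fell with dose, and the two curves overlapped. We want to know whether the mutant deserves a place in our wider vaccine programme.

Every dose used the same potent vector. Consider a plausible but unproven model in which N cells are transduced and each makes an amount a of antigen. Write the response as R = N × g(a), where g levels off once antigen is plentiful.

If the mutation multiplies a by k, the mutant-to-wild-type ratio is g(ka)/g(a). At low doses, dilution mainly changes N, which has cancelled out. If a is already on the plateau, the ratio stays near one at every dose, even as responses fall.

Revealing k therefore calls for a weaker format. Try an intramuscular prime and boost with 1.5 µg mRNA in lipid nanoparticles, piloting wild type to respond above background but below the adenoviral level. Start with ten mice per group and estimate the ratio against wild-type antigen, with its confidence interval. Because k may depend on species, also compare surface expression in human dendritic cells from about six donors.

Keep a correctly folded, reproducible winner that is no worse in the intended vector. Drop the mutant if these comparisons also exclude a worthwhile gain.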